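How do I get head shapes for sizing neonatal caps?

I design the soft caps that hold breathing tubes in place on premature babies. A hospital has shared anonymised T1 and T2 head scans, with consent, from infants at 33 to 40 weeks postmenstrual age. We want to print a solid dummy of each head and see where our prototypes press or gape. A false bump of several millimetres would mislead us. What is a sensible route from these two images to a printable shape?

Use a simple intensity cutoff on the T1. For each candidate cutoff, calculate the fractions of voxels below and above it, w0 and w1, and their mean intensities, m0 and m1. Keep the cutoff with the greatest w0 × w1 × (m0 − m1)². Fill the resulting mask in all three slice directions and mesh its boundary. Skip heads that are cut off, swollen or blurred by motion.

You may be pointed to FSL Betsurf, which accepts both images. On newborns, supplying T2 can almost double the average error, possibly because the skin shows poorly on it. Betsurf with T1 alone is about as good as the cutoff on average, but either version can miss locally by around a centimetre. The cutoff's worst errors tend to be a few millimetres, which matters when you are looking for pressure points.

Those sizes rest on little evidence, so check before printing. Hand-trace heads across your ages and measure nearest distances from tracing to surface and back, for both T1 methods. If the averages are alike, choose by the 95th percentile and maximum.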